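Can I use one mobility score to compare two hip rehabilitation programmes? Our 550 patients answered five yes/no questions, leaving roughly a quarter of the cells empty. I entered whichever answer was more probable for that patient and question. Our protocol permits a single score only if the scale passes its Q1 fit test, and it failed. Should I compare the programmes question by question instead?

Put the blanks back and retest before abandoning the score. Fit the Rasch model by marginal maximum likelihood, using just the answers patients gave. Your rule made a 60% chance of yes into a certainty, creating overly orderly patterns that refitting cannot undo. With so many gaps, a sound short scale can fail most of the time, even if skipping is purely random.

Expect slight excess rejection without filling, so also test complete questionnaires and check your false alarm rate on simulated data with similar gaps. If fit holds, compare programmes by adding programme as a predictor of latent mobility.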